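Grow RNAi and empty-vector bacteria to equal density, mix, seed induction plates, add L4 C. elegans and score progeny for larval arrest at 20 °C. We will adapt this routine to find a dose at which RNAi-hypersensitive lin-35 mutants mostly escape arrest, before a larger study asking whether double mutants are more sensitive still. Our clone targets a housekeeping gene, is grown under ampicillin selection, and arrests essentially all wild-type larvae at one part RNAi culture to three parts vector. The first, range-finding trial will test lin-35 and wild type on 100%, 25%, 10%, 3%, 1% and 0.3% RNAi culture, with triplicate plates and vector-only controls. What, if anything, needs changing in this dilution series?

The main question is whether the series reaches low enough. Wild type arrests fully at 25%, so its transition lies somewhere below that, and the lin-35 transition is expected to be lower again. The series extends about eightyfold below 25% in roughly threefold steps, which leaves room for a substantial shift. The mutants could still arrest at 0.3%, but nothing stated predicts that, and such a result would tell a range-finding trial where to look next. The 100% plates will probably be saturated, though they would help identify weak induction if the 25% plates disappointed.

The diluent also deserves scrutiny, since it is a living culture. Bacteria lacking ampicillin resistance could be lost on selective plates, raising the effective dose, but empty-vector bacteria carry the same marker. The two cultures may grow somewhat differently after induction, making the percentages nominal, yet those values should transfer to a larger study using the same routine. Empty vector can also produce a short double-stranded RNA that might compete for the silencing machinery. However, its share only varies from 90% to 99.7% across the four lowest doses, so any competition there is nearly constant. Nor should the lowest dose become a lottery, because worms eat many thousands of bacteria and will sample even a 0.3% component repeatedly.

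Finally, loss of lin-35 does more than enhance RNAi. It reduces fertility and can itself cause larval arrest at high temperature. That arrest is mainly a concern around 26 °C, well above the planned 20 °C, and the vector-only controls will show any baseline arrest or slow growth. Smaller broods reduce the numbers scored, but triplicate plates should suffice to locate a dose at which most larvae escape.

Nothing in the dilution series needs changing, and the trial should proceed as proposed.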